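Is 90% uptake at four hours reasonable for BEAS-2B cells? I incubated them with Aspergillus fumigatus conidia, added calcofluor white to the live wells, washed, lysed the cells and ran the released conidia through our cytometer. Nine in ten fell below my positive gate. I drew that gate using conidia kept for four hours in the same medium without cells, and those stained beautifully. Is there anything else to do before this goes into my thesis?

Counting dim conidia as internalized assumes that external ones stain as brightly as your control, and in coculture they may not. Epithelial cells can suppress conidial metabolism without engulfing anything. Stalled germination probably leaves less stainable wall, although that explanation is unproven. Most conidia can therefore look negative when hardly any are inside, and a correction based on your control carries the same error.

Repeat the experiment with conidia labeled beforehand, keeping serum constant. Fix the cells, outline their membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes), and take confocal z-stacks through their full depth. Accept only conidia that are wholly enclosed in side views. Classify 100–200 cell-associated conidia per well in triplicate wells, and do three independent experiments. Report 100 × internal / (internal + surface-bound). Washing removes many conidia, so this does not describe the whole inoculum.

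The evidence for this effect covers few cells and isolates, so check your own. Add calcofluor to a live coculture without calcofluor prelabeling and see whether plainly external conidia are bright.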